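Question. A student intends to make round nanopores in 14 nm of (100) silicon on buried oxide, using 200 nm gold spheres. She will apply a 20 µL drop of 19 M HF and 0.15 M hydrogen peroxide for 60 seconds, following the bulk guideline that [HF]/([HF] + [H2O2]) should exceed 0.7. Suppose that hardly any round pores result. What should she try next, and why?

Model answer. The strength of the driving step has been borrowed from custom, without a gentler trial. Since excess drive can bring competing processes into play, failure need not mean too little. In fruit fly glands, a heat-triggered gene synchronises DNA replication better after a mild pulse than after the standard hotter one, which probably leaves cells restarting transcription at different times.

Here the drive comes from peroxide. If she diagnoses under-etching and adds more, she moves further from the working range and may abandon a sound method. In ultrathin silicon the bulk guideline is insufficient: at 0.15 M, large particles move laterally and cut narrow slits, up to micrometers long. The oxide probably prevents descent while abundant oxidant keeps the etch going.

She should cut the peroxide to about 20 mM at unchanged HF, using fresh water, 49% HF and 30% peroxide at 160:320:1, with full HF precautions. After 60 seconds, she should check for circular oxide undercuts and inspect broad SEM fields, halving the peroxide once more if slits remain.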